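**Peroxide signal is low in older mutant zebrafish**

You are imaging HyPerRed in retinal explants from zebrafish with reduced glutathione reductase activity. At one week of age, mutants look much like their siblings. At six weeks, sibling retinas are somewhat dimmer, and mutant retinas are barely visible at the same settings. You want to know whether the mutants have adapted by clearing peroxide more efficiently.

Reporting better clearance could reverse the biology. Weeks of impaired antioxidant metabolism can extinguish a protein redox sensor beyond the fading caused by age, so stressed tissue may be the darkest. Sibling controls and fixed settings cannot correct a loss that depends on genotype.

Establish that the sensor works in each genotype at each age. Measure background in retinas without the transgene, then add peroxide to sensor-bearing explants and look for a clear rise. Find a suitable dose using young siblings. Compare genotypes only at ages when both are visible and responsive. List dark retinas as unmeasurable, with counts for each genotype.

For the six-week question, fix separate retinas and stain for 4-hydroxynonenal, a lipid oxidation product. Divide its intensity by a reference stain that the mutation leaves unchanged, using the same retinal layer throughout. This measures damage rather than peroxide concentration.

Evidence for such sensor loss is limited and comes from flies, and its cause is unproven. The peroxide challenge will tell you whether your fish are affected.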